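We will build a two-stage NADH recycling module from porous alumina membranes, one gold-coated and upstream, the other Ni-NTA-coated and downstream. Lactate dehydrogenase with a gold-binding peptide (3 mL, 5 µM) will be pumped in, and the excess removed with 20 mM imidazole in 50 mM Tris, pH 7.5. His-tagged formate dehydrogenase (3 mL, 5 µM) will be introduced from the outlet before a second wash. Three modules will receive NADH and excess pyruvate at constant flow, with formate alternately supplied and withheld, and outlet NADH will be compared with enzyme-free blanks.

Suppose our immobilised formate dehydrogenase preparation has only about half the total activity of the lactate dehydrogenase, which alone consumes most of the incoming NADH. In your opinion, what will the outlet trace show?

Without formate, the upstream lactate dehydrogenase converts most NADH to NAD+, which passes unchanged through the second membrane. With formate, some is reduced again downstream. Excess pyruvate cannot appreciably consume that regenerated NADH unless lactate dehydrogenase is also present there.

Imperfect separation is therefore worth considering. Formate dehydrogenase could adsorb to gold through cysteine or histidine residues, but it meets Ni-NTA first, and the gold has already been exposed to 15 nmol of competing protein. Conversely, the imidazole wash should remove lactate dehydrogenase weakly held on Ni-NTA. Erasing the response would require misplaced activity comparable to the downstream regenerating activity, which is unlikely with this loading order.

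The enzyme-free blanks cancel background absorbance and spontaneous NADH loss, but cannot reveal inhibition of lactate dehydrogenase by formate, which would also raise outlet NADH. Formate is a weak inhibitor, however, and would have to suppress a large fraction of activity despite excess pyruvate to rival regeneration. At ordinary substrate concentrations, its contribution should be small.

The trace should alternate reversibly between two plateaus, with transitions rounded by mixing and washout. NADH will be low without formate and clearly higher with it, while remaining below the essentially flat blank. If the twofold activity difference holds under operating conditions, roughly half the consumed NADH will return, so a baseline at 10% of the blank might rise to around 50 to 60%. The exact height depends on how well NAD+ and formate saturate the second enzyme, but partial recovery is the expected result.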